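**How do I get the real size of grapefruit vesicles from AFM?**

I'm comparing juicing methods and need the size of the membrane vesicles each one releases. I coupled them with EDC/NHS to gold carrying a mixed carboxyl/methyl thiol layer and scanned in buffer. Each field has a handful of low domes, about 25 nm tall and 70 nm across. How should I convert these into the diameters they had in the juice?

**Best answer:** Most people would calculate (D²H)^(1/3) from height H and tip-corrected width D. That handles flattening, but your surface can also roughly halve the calculated diameter, possibly by bursting vesicles or missing large ones. No formula recovers those.

Remount on fresh mica, applying 0.01% poly-L-lysine, 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes each with PBS rinses. Despite the polycation, this tends to hold more vesicles and keep them taller. Then use the formula. The evidence is limited and comes from exosomes, so check your sizes against electron microscopy of the same stock.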